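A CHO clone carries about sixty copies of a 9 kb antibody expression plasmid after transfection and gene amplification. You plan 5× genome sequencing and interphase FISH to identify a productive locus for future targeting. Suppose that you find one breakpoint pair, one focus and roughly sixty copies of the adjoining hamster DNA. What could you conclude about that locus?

The inference would assign a cell's entire inventory to its only detected location. Detection is uneven, however: repeats that include surrounding DNA multiply their junctions, whereas uninterrupted repeats have only two. This probably explains how virus-only HPV arrays escape notice alongside virus-host arrays. A plasmid-only array is likewise worth suspecting here, and would give the locus undeserved credit for copies and perhaps antibody output.

The findings would support an amplified plasmid-host array, without showing that it holds all sixty copies. To check, probe a Southern blot for plasmid after digestion with a single cutter. Head-to-tail copies should give a 9 kb band, and the junction bands' share of the signal, times sixty, should approximate the alternating copies. Examine about a hundred plasmid-positive fibers by two-color fiber-FISH, including those without hamster flanking signal, and credit the locus only with the copies in alternating repeats.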